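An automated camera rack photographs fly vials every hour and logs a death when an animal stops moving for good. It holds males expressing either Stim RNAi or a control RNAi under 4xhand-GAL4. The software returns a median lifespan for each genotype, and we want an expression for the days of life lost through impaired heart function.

Let H be the days lost through the heart. This knockdown also damages wings, probably through hand expression in wing hearts, and trapping may cost another W days. Controls suffer neither loss, so the camera reports:

control median − knockdown median = H + W.

Removing both wings from both genotypes on eclosion day eliminates W and adds a shared handling cost, which approximately cancels. Therefore:

H ≈ wingless control median − wingless knockdown median.

Limited evidence puts H + W near 2.5H. The derivation assumes that no other tissue contributes, so verify H using tinC-GAL4, which spares wings.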